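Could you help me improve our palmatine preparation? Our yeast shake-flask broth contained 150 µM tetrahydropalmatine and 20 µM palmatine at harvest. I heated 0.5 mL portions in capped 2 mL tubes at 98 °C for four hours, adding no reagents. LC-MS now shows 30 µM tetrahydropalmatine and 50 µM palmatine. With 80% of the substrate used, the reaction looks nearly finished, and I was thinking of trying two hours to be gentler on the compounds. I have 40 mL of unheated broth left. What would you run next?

Run it much longer, planning on about 36 hours. You have consumed 120 µM of substrate and gained only 30 µM of palmatine, but much of the other 90 µM may still become product. Tetrahydropalmatine stops being detectable as soon as oxidation begins, whereas palmatine appears only after all four electrons have been removed. Prolonged heating can give roughly fourfold more product, far beyond what your leftover substrate could supply.

1. Reassay the stored broth to establish starting substrate, S0, and starting palmatine, P0. I will assume that they are still 150 and 20 µM.

2. Extend the palmatine calibration to their sum, 170 µM, which is about 60 mg/L of the cation.

3. Prepare eighteen tubes with your existing 0.5 mL fill, keeping the air space identical. Analyze three unheated, and remove three from the 98 °C block at each of 4, 12, 24, 36 and 48 hours.

4. From the substrate, S, and palmatine, P, at each time, work out the fraction consumed as 1 − S/S0, the net yield as (P − P0)/S0, and the amount unaccounted for as S0 − S − (P − P0). Your present values are 80%, 20% and 90 µM. Leaving out P0 would inflate that yield to 33%.

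5. Compare the two compounds across each later interval. If palmatine rises by more than tetrahydropalmatine falls, something in between is feeding it. A dihydro signal at m/z 354 would add support, which is useful because the role of these intermediates is inferred.

6. Adopt the time after which palmatine stops increasing beyond the scatter of your triplicates, judged across half a day. Add later samples if it is still climbing, since 36 hours is not a proven optimum. Whatever remains missing at the plateau is your loss.

Your final net yield could approach 80% or be nearer a third, depending on the broth. Redo the series if you change the medium, temperature, aeration or vessel.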